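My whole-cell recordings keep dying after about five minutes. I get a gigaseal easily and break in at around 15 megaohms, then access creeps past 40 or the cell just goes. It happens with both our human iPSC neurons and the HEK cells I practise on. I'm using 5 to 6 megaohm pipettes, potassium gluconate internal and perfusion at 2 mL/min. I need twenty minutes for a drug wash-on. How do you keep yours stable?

My best bet is pipette drift, with membrane resealing in a fairly small tip a close second. Since HEK cells fail too, look at the rig and solutions first.

Park a pipette just above the coverslip, mark its tip on the screen and watch for twenty minutes with perfusion running. More than a micron or two of movement is enough to explain your losses. If it moves, repeat with the flow off to separate the first and last causes below.

- For drift, replace the holder's O-rings, tighten the cap and headstage, and anchor the suction tubing and cables with some slack.
- If the tip stays put and gentle suction briefly restores access, the membrane is resealing. Use 3 to 4 megaohm pipettes with a short taper, aim for about 10 megaohms of access, and release all suction after break-in.
- If cells swell or shrink, measure both osmolarities. Keep the internal about 10 to 15 mOsm below the bath, typically 290 against 300 to 305, at pH 7.2 to 7.3. Check the neurons' medium too, since Neurobasal is much more dilute than most baths.
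- If recordings last with the flow off, drop to 1 to 1.5 mL/min, secure the coverslip, add a bubble trap and adjust the outflow so the bath level stays constant.

For the next attempt, use HEK cells at room temperature, larger tips and freshly thawed, filtered internal with 4 mM MgATP and 0.3 mM GTP, kept on ice. Easing the pipette back a micron or two after sealing helps keep it off the nucleus. Move to neurons once you can hold several cells for twenty minutes, and accept recordings only if access stays below 25 megaohms and changes by less than 20%.

If it still creeps, try perforated patch with about 200 micrograms/mL amphotericin B. Access takes 15 to 30 minutes to develop and is usually higher, but often holds long enough for washout too.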